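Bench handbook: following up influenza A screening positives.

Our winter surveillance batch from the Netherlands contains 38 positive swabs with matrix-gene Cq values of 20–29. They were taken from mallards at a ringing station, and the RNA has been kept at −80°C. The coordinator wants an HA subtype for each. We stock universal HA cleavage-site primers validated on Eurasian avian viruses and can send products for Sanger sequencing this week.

Use the stocked universal pair as usual. Such primers can miss even strong positives when carried over to lineages poorly represented in their validation, notably those of European pigs. That situation calls for pooled lineage-specific pairs. These swabs come from mallards, whose viruses are what the assay was built for.

1. Run the validated RT-PCR without changing concentrations or cycling, because its known performance depends on those conditions.
2. Include a positive control, an extraction blank and a no-template control, so that reagent failure and contamination are visible.
3. Check product size on a gel and purify the band, since stray products spoil reads.
4. Sequence both strands and inspect the traces, because ducks can carry more than one subtype.
5. Compare with curated avian references to assign subtype. Refer any H5 or H7 promptly through the official reporting route, as these need confirmation.
6. Investigate failures individually. If a strong sample amplifies another segment but not HA, check primer fit, because no pair covers every variant.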